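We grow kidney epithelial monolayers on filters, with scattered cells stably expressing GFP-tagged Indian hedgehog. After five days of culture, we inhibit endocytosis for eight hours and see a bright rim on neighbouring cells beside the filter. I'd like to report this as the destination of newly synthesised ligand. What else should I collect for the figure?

You need cultures that contain no tagged ligand beforehand. Your rim could reflect five days of accumulated protein. Expression history changes the answer in fly epithelium, where blocking uptake leaves continuously expressed Hedgehog on basal membranes, while freshly induced Hedgehog appears in apically biased spots without the rim.

Make the construct inducible and start expression and inhibition together. Image from the filter to above the apical surface in 0.5 µm steps. Include uninduced and uninhibited wells, plus your present line, because kidney cells need their own comparison. Base the claim on the induced cultures.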